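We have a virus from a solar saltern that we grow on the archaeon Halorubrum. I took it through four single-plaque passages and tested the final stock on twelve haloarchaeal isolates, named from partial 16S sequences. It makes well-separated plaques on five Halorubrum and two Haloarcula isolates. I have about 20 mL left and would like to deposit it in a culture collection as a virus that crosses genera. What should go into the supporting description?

Sequence the very stock that went onto those lawns, and assemble the reads de novo. Serial plaque passage can carry two unrelated viruses along together, so your result could come from one virus of Halorubrum and another of Haloarcula. Plaques show that something multiplied without telling you what. How often mixtures persist is not well known, which is why your own tube needs checking.

Look at every contig with good coverage, even if the first is a convincing complete genome. Inspect reads across suspicious joins, and search for mixed bases that could betray two close relatives assembled as one. Then continue as follows.

1. Examine the stock by electron microscopy, taking care that low salt does not disrupt the particles. Measure many intact heads and whole tails, and look for clusters before taking means. Sheath length alone can mislead, because sheaths contract.

2. If there are two genomes and two tailed forms, locate both tape measure genes. Tail length scales roughly with gene length, so a gene twice as long suggests a tail about twice as long. Treat the assignment as tentative, and make it only if the tail difference clearly exceeds the scatter. It cannot help with tailless viruses, which are common among haloarchaea.

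3. Design PCR primers specific to each genome and test plaques from all seven hosts. Include uninfected lawn from each, since a resident provirus might also amplify.

4. Confirm the host genera with fuller sequence data, because a partial 16S read can be ambiguous.

5. If the stock is mixed, try passaging it separately on the two genera, then verify and retest each product.

A single genome and particle type, with that genome in plaques on both confirmed genera, supports your description, though trace contaminants remain possible. Without these checks, say that the stock plaques on seven isolates and that its purity is unconfirmed.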